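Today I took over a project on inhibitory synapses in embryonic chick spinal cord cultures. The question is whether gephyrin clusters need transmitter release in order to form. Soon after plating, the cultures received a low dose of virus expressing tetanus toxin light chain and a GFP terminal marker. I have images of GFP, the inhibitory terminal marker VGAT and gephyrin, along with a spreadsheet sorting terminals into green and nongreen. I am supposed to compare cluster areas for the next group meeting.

The spreadsheet tells me which terminals are green, but I need to know which can release. Traces of light chain can cleave VAMP2 without visible GFP, so even my darkest terminals might be silent. That would shrink any difference, and I would have to present a null as inconclusive.

What I need most is sister cultures infected on the same day, equally sparsely, with either this virus or its reporter-only counterpart. I will compare clearly green VGAT terminals between them, on GFP-negative cells, with coverslips as units and dissections as blocks.

The evidence for hidden silencing is thin, so I will check it using an uncleaved-VAMP2 antibody validated in chick. After picking terminals by VGAT alone, I will score the VAMP2-negative fraction in nongreen (q) and green (s) terminals of toxin cultures, and in toxin-free cultures (b). Then (q − b)/(s − b) estimates the silenced share of neighbors.

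Because this concerns formation, I must confirm by evoked FM loading that the block precedes synaptogenesis. I will also compare network activity, since separate dishes alone cannot establish a synapse-specific effect.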